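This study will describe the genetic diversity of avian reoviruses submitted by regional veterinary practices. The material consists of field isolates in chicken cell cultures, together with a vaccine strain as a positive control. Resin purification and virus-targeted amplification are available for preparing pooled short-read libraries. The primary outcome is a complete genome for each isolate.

All extracts will undergo host rRNA depletion before cDNA synthesis, using DNA probes against chicken 18S, 28S and mitochondrial transcripts, RNase H digestion, DNase I treatment and bead purification. Capto Core 700 and single-primer amplification alone leave abundant host material, so only about 1–5% of field-isolate reads would be viral. Depletion should usually raise this beyond 50%.

As that expectation has limited support, pooling will be based on viral fractions measured in pilot field isolates. The vaccine control will be excluded from this estimate because culture-adapted strains can conceal inadequate host removal.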